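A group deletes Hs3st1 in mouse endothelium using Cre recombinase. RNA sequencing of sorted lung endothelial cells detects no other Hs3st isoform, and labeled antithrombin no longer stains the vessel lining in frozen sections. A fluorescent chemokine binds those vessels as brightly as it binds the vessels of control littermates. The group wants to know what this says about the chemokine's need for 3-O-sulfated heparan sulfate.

**Has the endothelium been shown to lack 3-O-sulfate?**

No. Antithrombin sees only certain motifs, and sulfated products can be present when transcripts are undetectable. Most of the modification could remain, although evidence on the amount is thin.

**What can the group conclude?**

Chemokine binding does not require Hs3st1-dependent, antithrombin-binding sites. Other 3-O-sulfated sites are untested.

**How could they find out what remains?**

They should purify endothelial heparan sulfate from both genotypes, add carbon-13-labeled standards for several motifs, digest with heparin lyases I and II, and compare 3-O-sulfated disaccharides and tetrasaccharides by LC-MS/MS.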